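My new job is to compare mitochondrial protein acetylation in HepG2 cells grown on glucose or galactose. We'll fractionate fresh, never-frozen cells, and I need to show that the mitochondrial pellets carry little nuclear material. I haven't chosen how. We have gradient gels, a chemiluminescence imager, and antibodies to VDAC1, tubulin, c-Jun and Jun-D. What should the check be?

The usual fear is nuclei ruptured by thawing, which doesn't apply to fresh cells.

The weaker link is that I'd be letting a protein's reputation tell me where it came from. Such reputations reflect where people have looked, and signal from anywhere else gets assigned to the famous location. The mouse driver Aldh1l1-CreERT2 is known for deleting genes in astrocytes, yet it also acts in Schwann cells of tongue nerves, whose effects can be attributed to the wrong glia.

Our two transcription factors are famous for being nuclear. However, c-Jun and Jun-D also live in HepG2 mitochondria. With either as my marker, I could call a clean pellet dirty and distrust perfectly good acetylation data.

I'll order an antibody to histone H3, which reports chromatin itself. I'll pellet nuclei at 720 × g for 7 minutes, take the upper 70% of the supernatant, and collect mitochondria at 10,000 × g for 12 minutes. At 15–20 µg per lane, I want strong nuclear H3, and a mitochondrial lane with enriched VDAC1, faint tubulin and at most a trace of H3 on long exposure.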